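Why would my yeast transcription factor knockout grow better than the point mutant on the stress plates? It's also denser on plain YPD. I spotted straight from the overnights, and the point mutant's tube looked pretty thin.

Most likely you just spotted more knockout cells. Its overnight was denser, and the difference shows up on plain YPD too, so these plates can't yet tell you about stress sensitivity.

Repeat from fresh colonies, with wild type alongside. Dilute the overnights to an OD600 of about 0.15 and grow to 0.5 to 0.8, starting the point mutant earlier if it lags. Adjust everything to 0.5, make five tenfold dilutions, and spot 3 to 5 µl on dry YPD and stress plates. Vortex before each transfer, since yeast settle quickly. Photograph on days two and three, and judge each strain against its own YPD spots.

If the gap disappears, it was loading or growth phase. If the point mutant gives as many colonies on YPD but they're smaller, it has a general growth defect, which would also explain the thin tube. Streak it on YP glycerol to check that you haven't picked a petite, and compare stressed and unstressed doubling times in liquid if the spots are hard to judge.

If it is still disproportionately worse under stress, test two or three independent isolates of each strain to exclude a background mutation or a suppressor in the knockout. A difference that survives this could mean the mutant protein interferes, for example by occupying promoters that a related factor could otherwise use.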